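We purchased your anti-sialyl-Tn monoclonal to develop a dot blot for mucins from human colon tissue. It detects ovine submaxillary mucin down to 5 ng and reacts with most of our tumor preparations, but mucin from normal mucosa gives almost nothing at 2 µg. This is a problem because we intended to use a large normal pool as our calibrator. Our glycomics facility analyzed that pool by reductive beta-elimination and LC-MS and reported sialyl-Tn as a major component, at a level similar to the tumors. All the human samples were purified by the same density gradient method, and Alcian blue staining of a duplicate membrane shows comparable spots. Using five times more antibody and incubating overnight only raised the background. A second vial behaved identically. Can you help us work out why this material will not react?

The likeliest cause is O-acetylation of the sialic acid. Normal colonic mucin is heavily O-acetylated, which blocks many sialyl-Tn antibodies, whereas tumor and ovine submaxillary mucins carry much less. Alkaline beta-elimination removes these esters, so your facility would have reported both forms as sialyl-Tn.

To check, spot duplicate dilution series of the normal pool, a tumor preparation and ovine mucin. Before blocking, treat one membrane with 0.1 M NaOH for 20 to 30 minutes at room temperature and the other with buffer. Rinse well in PBS and probe at your original antibody concentration. A large gain in the normal pool with little change in ovine mucin supports masking. Avoid heat or prolonged treatment, which releases O-glycans. If the membrane suffers or the ovine signal falls, treat in solution and neutralize before spotting.

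If this works, the treated pool can be your calibrator, frozen in single-use aliquots. Treat samples identically to measure total sialyl-Tn. However, this may erase the difference between tumor and normal tissue, so if that is your interest, leave samples untreated and calibrate with ovine mucin or a tumor pool.

Should the pool remain negative, its sialyl-Tn may be too dispersed, since some clones require clusters that released-glycan analysis cannot reveal. In that case, use one of those alternative calibrators.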